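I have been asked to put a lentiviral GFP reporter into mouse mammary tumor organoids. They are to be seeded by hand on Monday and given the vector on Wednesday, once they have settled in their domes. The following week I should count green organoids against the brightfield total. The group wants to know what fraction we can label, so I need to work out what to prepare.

Normally I would dose over pure Matrigel, but once set it blocks nearly all labeling in patient-derived triple-negative breast cancer organoids. Mixing it 1:1 with 0.5 wt% alginate microgels gets about nine in ten of those labeled. That is untested for my mouse tumors, so I will pilot the mixture as my first choice, beside pure and medium-diluted (1:1) Matrigel, with equal overnight doses and suspension-transduced and vector-free controls. I will adopt whichever gel labels well and stays intact. If only suspension works, I will transduce before embedding, and if nothing does, I will check vector and dose.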